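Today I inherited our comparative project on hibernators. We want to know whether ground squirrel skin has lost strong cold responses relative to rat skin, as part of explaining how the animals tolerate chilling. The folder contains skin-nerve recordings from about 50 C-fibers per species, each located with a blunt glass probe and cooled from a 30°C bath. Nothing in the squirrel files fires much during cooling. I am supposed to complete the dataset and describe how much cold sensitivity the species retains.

I cannot infer that strong responders are gone from 50 probed units. The approximate upper limit for an unseen class is 3/n, here 6%, and a minority that size could carry substantial cold input. Being mechanosensitive would not guarantee that it turned up. What I chiefly need is a second search, using cold itself, in both species.

1. I will raise the bath to 33–35°C and speed up the flow for quick rewarming. Holding at 30°C may conceal fibers that activate in the low thirties. New probe-found units will start from this baseline too, so that search and temperature are not confounded.
2. I will split filaments until each has C-fiber activity and one to five mechanical fields, using those to set a gain that reveals small spikes.
3. I will guide a 1 cm³ ice cube slowly over the corium without touching it, listening for a prompt, vigorous discharge that ends soon after removal.
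4. I will ring each spot, verify a single unit, let it rewarm and cool it to about 7°C over 60 seconds.
5. I will test it mechanically, since ice picks up both nociceptors and pure thermoreceptors.
6. I will record every filament, including negative and multi-unit ones, and divide positives by the total tested. I should allow at least 100 per species, as hits may run to only a few per hundred.

For each unit I want spike count, peak rate, threshold and static fraction, meaning near-plateau spikes divided by all spikes, with the window taken from my temperature trace. Ice selects vigorous units, so I will plot the searches separately and calculate the percentage of responders from the probe sample alone.

Whether squirrels have such a class is an open question. I will call it depleted only after comparable effort in both species. Small counts will remain suggestive, and any claim about a particular channel will need a pharmacological test.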